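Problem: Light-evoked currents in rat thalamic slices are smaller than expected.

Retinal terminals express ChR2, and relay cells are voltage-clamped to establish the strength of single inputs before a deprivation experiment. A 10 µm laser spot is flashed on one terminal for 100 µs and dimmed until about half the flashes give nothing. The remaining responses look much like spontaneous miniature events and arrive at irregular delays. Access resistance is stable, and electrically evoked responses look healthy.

Likely cause: Weak light may depolarize a terminal so slowly that little calcium enters and only about one vesicle is released. Successes can then be around 40% of the unitary amplitude, so discarding failures does not rescue the average.

Remedy: Let the small spot provide isolation, and calibrate every terminal.

1. Increase pulse energy (power × duration) from below threshold, recording 80–100 trials per level.
2. Detect events for at least 10 ms after each flash. Plot failure rate, success amplitude, latency and jitter (SD of latency) separately against energy.
3. Measure input strength at the lowest energy where amplitude and failures have both leveled off and timing is tight. Early growth need not mean another fiber, but a step beyond the plateau is suspicious.
4. At that energy, shift the spot in 2 µm steps. Responses should disappear within about one spot diameter.
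5. Confirm block by TTX, and compare amplitudes with miniature and electrical responses.

Evidence for this effect is limited and varies between laboratories, so use your own curves to establish whether retinal terminals show it.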